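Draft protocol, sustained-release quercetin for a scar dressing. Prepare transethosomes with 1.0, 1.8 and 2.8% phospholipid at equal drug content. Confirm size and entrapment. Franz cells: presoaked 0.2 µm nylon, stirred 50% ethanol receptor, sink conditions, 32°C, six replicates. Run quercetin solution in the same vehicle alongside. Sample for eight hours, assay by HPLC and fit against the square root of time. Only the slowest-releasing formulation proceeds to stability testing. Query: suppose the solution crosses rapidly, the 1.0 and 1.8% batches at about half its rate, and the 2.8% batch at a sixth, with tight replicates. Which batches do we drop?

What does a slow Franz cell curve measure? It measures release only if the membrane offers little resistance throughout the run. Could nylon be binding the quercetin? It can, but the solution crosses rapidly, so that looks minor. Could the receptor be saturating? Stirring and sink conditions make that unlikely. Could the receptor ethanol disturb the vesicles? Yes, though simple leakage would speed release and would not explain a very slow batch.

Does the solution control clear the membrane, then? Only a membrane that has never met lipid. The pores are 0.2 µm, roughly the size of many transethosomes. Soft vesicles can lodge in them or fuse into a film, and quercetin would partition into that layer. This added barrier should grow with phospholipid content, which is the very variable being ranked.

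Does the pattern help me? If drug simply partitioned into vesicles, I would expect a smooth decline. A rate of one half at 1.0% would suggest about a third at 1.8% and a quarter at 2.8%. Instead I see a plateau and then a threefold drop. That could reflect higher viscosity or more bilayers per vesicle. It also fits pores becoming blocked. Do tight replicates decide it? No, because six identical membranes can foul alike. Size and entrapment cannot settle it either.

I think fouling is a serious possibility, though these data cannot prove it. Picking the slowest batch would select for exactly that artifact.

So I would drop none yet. What check would decide it? Free drug cannot, even across a lipid-treated membrane, because vesicles might cling to nylon with their own cargo while leaving dissolved drug a clear path. I need to keep the formulations and change the membrane.

Run all three batches and the solution on both nylon and 0.2 µm PTFE, with six cells each. Limited experimental evidence suggests that hydrophobic PTFE works after an hour's soak in 50% ethanol. Compare rates and lags, then sonicate the used membranes in ethanol and assay the retained quercetin.

If the 2.8% batch stays slowest by a similar margin on both, with little retention, advance it and drop the others. If it speeds up disproportionately on PTFE, while nylon shows longer lags and holds more drug, reject the nylon ranking. The apparent slowest batch could even prove the fastest. In that case choose from the PTFE results, after checking the receptor for lipid, since escaping vesicles would inflate those rates.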